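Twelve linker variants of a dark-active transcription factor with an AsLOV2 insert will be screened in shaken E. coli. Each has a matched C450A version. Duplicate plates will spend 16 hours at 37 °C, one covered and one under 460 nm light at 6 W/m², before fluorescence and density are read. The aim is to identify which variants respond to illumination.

We expect the C450A versions to switch off too. The mutation protects against brief handling light, but this exposure (6 W/m² × 57,600 s, about 350 kJ/m²) can produce the lit state. Requiring an unchanged C450A partner would therefore discard working switches.

Each construct will be scored as dark fluorescence per OD divided by illuminated fluorescence per OD. The insert-free factor will serve as the control for nonspecific light effects, with culture temperatures verified as equal. C450A will count as a negative control only at exposure durations where we confirm that it stays unresponsive.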